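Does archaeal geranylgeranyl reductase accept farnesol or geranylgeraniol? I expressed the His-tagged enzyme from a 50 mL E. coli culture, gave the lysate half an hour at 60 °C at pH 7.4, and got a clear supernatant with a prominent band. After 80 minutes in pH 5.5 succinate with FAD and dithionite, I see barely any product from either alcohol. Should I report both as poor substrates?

Not yet, because your enzyme may have precipitated. Surviving heat at pH 7.4 does not mean it stays soluble at pH 5.5, and this reductase can be largely lost at that step. Skip the heating, even if you don't need purity. Use a little nickel or cobalt resin, elute at pH 7.4, and acidify only while setting up the assay. Documentation is sparse, so check by centrifuging an 80-minute reaction and seeing whether the band ends up in the pellet. Then retest both alcohols alongside geranylgeranyl diphosphate as a positive control.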